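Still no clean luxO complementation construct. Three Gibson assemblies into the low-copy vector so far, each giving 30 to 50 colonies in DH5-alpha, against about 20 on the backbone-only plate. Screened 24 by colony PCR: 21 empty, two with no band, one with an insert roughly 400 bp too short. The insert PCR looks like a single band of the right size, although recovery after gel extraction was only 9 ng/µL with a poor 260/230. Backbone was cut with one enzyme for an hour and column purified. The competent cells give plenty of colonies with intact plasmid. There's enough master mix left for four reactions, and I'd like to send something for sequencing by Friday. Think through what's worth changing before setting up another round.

The backbone is what I'd fix first. Twenty background colonies and 21 empties point to uncut or reclosed vector, with scarce, dirty insert probably making things worse. I'll digest 1 µg for three hours, using two enzymes if the overlaps allow, then dephosphorylate and gel purify. PCR amplification followed by DpnI is the alternative if recovery is poor. First, I'll check that both 20 to 40 bp overlaps match the actual cut ends.

The insert is a single band, so I'll pool two or three PCRs and column purify directly, with an extra wash and a 15 µL elution. It needs DpnI if the template was a plasmid.

I'll spend two reactions, one on 50 ng of vector with a threefold molar excess of insert and one on backbone alone, for an hour at 50 °C. If the control is nearly bare, I'll screen 12 colonies with flanking primers, starting cultures simultaneously. Assembling by Wednesday allows Thursday screening and Friday minipreps, using 10 mL each for this low-copy vector. If time slips, I can send the colony PCR product.

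One short insert isn't enough to blame toxicity. If deletions recur, I'll retransform leftover assembly at 30 °C with the promoter repressed if possible. If empties persist, the last two reactions go to PCR-amplified backbone.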